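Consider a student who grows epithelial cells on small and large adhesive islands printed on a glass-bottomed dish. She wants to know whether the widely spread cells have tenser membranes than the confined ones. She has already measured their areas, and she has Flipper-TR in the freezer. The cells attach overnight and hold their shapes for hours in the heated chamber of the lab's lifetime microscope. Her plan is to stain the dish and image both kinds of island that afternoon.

Ask first whether the state she cares about will still exist when the photons are collected. It may not when cells are tumbling out of a device or recovering from a brief squeeze. In those cases we stain them alive, fix them while perturbed, and check the result against a fixed osmotic control. Her cells, however, are attached and steady for hours on the microscope itself. She should image them live, just as she planned. Fixing would only add uncertainty about how much signal was retained.

She begins by adding 1 µM probe for 40 minutes at 37 °C. She then lets the dish equilibrate in the chamber and keeps the temperature and medium constant, taking care that evaporation does not concentrate the salts.

Next she chooses healthy single cells, alternating between small and large islands so that any drift affects both groups. She uses the same settings and a comparable focal plane throughout, with the laser low enough to avoid damage. In each image she selects the plasma membrane and leaves out bright internal vesicles.

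For every cell she fits the decay to I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2), where the A terms are amplitudes and the τ terms are lifetimes. The number she wants belongs to the component contributing most of the light, ordinarily the slower one. She also examines the lifetime maps, since a mean can conceal local differences.

To confirm that the probe responds, she images a spare dish in isotonic buffer, dilutes the buffer by half, and images again promptly while the cells are swollen. The lifetime should climb.

Finally, she repeats the comparison in independently prepared dishes and reports the difference between island sizes. A longer lifetime on large islands would be consistent with greater tension, with the usual caution that lipid composition influences the reading too.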